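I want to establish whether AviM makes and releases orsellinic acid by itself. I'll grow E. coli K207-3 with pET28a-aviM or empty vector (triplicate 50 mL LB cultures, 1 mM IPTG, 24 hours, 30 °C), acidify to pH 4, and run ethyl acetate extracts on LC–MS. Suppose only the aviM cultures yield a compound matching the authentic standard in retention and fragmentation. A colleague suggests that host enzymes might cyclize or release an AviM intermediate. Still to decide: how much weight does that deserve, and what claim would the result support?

I'll start with what the host has to contribute. K207-3 supplies acyl-CoA building blocks and the Sfp phosphopantetheinyl transferase that activates the carrier domain. Those are ordinary requirements for a polyketide synthase. The empty vector comparison and the match to the standard would tie orsellinic acid production firmly to AviM.

Could a host enzyme close the ring? Empty vector cannot exclude that, because those cells contain no intermediate to act on. But E. coli has no known dedicated aromatic polyketide cyclase, and a stand-in would need to reach a chain tethered to a large foreign enzyme and fold it correctly. Orsellinic acid needs only one acetyl and three malonyl units, an aldol cyclisation with loss of water, and hydrolysis. That is well within the scope of an iterative synthase of this kind, so I give a host cyclase little weight.

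Release is somewhat more open. E. coli has promiscuous thioesterases, and thioesters also hydrolyse slowly on their own. To overturn my reading, those routes would have to account for most of the product. That is conceivable for a trace signal, but less plausible with substantial accumulation, and the related 6-methylsalicylic acid synthase releases its product without a partner enzyme. A brief extraction at pH 4 is also too mild to be a likely source of much thioester cleavage. I'd use the standard to measure the titre, but nothing here points to host involvement.

I would claim that AviM is an orsellinic acid synthase, sufficient to produce the free acid in this E. coli host without any other avilamycin pathway protein. Cyclisation and release by AviM itself is the likeliest reading, and my colleague's suggestion merits a sentence of qualification. Only if I wanted to assert that release mechanism as proven would I need purified holo-AviM turning over with acetyl-CoA and malonyl-CoA.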